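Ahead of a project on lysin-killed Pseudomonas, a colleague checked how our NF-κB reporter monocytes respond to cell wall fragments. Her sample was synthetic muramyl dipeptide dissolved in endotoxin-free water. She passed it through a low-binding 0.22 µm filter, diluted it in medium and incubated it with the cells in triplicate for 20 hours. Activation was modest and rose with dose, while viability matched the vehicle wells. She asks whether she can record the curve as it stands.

Yes, she can. Filtration becomes a concern when a sample contains bacteria killed by a cationic lysin. The enzyme is thought to bind their lipopolysaccharide, peptidoglycan and DNA into aggregates, which a membrane could retain along with their activity. Such samples should be tested unfiltered after plating has shown no survivors.

Her tube held a small, water-soluble synthetic compound, with no lysin or bacterial debris to form those aggregates. Dissolved muramyl dipeptide passes readily through pores of this size, so filtering was a sound way to sterilize it. There is no reason to blame the membrane for the modest response or to repeat the work with an unfiltered arm.

She should divide each signal by the mean vehicle signal, confirm that the readings lie within the assay's linear range, and plot fold activation against concentration with the spread of the replicates. The viability results give no sign that toxicity held the response down. After the usual independent repeats, the curve can serve as the reference for this agonist in our cells.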